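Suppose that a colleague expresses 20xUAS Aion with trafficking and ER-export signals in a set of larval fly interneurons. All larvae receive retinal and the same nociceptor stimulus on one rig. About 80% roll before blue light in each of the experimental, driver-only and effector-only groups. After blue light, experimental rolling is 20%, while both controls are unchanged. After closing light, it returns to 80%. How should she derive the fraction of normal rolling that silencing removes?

Let C be the control response, B the experimental baseline and L the response after opening. The total shortfall splits into two terms:

C − L = (C − B) + (B − L).

The first term is impairment preceding activation, which 20xUAS Aion with these signals can produce in larval nociceptive circuits. Here B equals both controls, so that term vanishes and the ordinary before-and-after calculation holds:

(B − L)/B = (80 − 20)/80 = 0.75.

She should keep her line and report that silencing reversibly removes about three quarters of normal rolling.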